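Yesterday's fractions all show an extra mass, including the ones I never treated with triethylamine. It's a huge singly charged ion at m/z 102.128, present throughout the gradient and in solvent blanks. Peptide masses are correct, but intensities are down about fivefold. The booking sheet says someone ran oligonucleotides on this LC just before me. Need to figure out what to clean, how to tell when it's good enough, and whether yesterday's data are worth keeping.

That ion is protonated triethylamine, almost certainly left in the LC from the oligonucleotide ion-pairing buffer. It suppresses peptide ionisation, which explains the fivefold drop. Ask the previous user which lines they used and whether your column was fitted.

1. Locate it by infusing fresh solvent from a clean syringe directly into the source. A weak 102 signal implicates the LC, while a strong one means the source needs cleaning too.
2. Replace the solvents, bottles, inlet filters and needle and seal washes. Remove the column and trap, and disconnect the MS.
3. Flush every channel with water, then overnight with 50:50 water and isopropanol containing 0.5 to 1% formic acid, within your system's limits. Acid helps strip the amine from surfaces. Cycle the injector and valves, and run repeated wash injections.
4. Clean the spray shield and transfer capillary according to the manual, and replace the emitter if you use one.
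5. Return to your usual solvents and fit a fresh column and trap. If the ion persists, replace the PEEK tubing and rotor seal, then suspect the degasser. Borrow another LC if that fails, since triethylamine can linger for weeks.

Judge success with your usual QC digest, because a trace of 102 may remain long after performance recovers. I'd accept intensities within about 20 to 30% of their previous level, with normal identifications, retention times and charge states, on two or three consecutive runs. Track 102 in blanks as well, since starting the scan above it hides the ion without curing the suppression.

Keep yesterday's data. Identifications passing your usual FDR are valid, but weak peptides will be missing, so absence means little. Suppression varies between peptides, so normalisation won't make label-free intensities comparable with clean runs. TMT or SILAC ratios should hold up better, with more noise. Freeze the remaining fractions and rerun them once QC passes, and ask for oligonucleotide work to get its own LC or flow path.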